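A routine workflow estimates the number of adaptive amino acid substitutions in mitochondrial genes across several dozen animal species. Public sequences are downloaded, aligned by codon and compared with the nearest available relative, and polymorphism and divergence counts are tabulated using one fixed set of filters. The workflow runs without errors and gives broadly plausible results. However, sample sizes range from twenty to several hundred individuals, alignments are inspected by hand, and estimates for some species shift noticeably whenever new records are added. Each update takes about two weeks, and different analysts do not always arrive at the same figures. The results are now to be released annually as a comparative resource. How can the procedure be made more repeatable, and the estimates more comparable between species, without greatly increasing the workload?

Freeze the inputs and script the judgement calls. Build each release from a dated accession list with fixed outgroups, using Snakemake or Nextflow in a container. Align with MACSE under the correct mitochondrial code, and inspect only sequences flagged for stops, frameshifts or unusual divergence, recording decisions in a reusable exclusions file.

For comparability, project every frequency spectrum down to a common sample size, say 16 to accommodate missing data, before applying a lower frequency cutoff of about 15%. Larger samples reveal more rare deleterious variants, depressing estimates. Where ancestral states are reliable, report estimates with and without derived variants above 75%, flagging species where they disagree. Without recombination, sweeps can fix weakly deleterious mutations, so dropping that class can overstate adaptation, while keeping it understates adaptation if beneficial mutations compete. Use the same genes, correct divergence for multiple hits, and flag saturated outgroups and cryptic lineages.

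Report counts, alpha and adaptive substitutions per site with intervals, adding the direction of selection statistic for sparse data. Rerun the previous release annually as a regression test.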